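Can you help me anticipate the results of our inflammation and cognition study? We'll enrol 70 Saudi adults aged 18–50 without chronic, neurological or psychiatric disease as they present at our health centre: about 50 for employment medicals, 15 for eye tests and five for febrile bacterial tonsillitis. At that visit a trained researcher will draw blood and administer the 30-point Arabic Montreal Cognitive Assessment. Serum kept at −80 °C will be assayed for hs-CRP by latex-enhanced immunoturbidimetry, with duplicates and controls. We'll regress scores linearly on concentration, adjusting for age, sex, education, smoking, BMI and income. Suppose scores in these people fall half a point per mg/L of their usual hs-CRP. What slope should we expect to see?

Expect a slope close to zero, probably no more than a few hundredths of a point lost per mg/L, far short of the true half point.

The cause is the five people with tonsillitis. Usual hs-CRP is mostly around 0.5–5 mg/L, but a febrile bacterial infection can temporarily raise it to 50–150 mg/L. Those readings say almost nothing about usual levels, yet they will control the fit, because leverage grows with squared distance from the mean.

As a rough illustration, 65 well people with a standard deviation of 2 mg/L contribute about 260 to the sum of squares for CRP. Five people near 100 mg/L contribute about 45,000, over 99% of the total. That dilutes −0.5 to around −0.003. If feeling ill also costs them two or three points, the slope becomes about −0.02 to −0.03. Neither your covariates nor duplicate assays will correct this.

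Exclude acutely ill participants or assess them several weeks after recovery, and prespecify retesting values above 10 mg/L. The slope should then be much nearer −0.5, though somewhat attenuated by ordinary day-to-day CRP variation.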